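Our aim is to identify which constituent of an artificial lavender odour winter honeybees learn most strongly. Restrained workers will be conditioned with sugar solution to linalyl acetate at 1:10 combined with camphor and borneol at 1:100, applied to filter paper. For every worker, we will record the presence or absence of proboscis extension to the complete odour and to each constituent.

The main comparison will use every constituent at 1:1000, ten times more dilute than the minor ones were during conditioning. Training strengths alone could suggest a false tie, since intense odours can release the reflex even after slight learning. We will present the dilute samples first, without reward, and compare each response proportion with that for the complete odour. Better learnt constituents should hold up while others drop. As this dilution is unproven for lavender, preliminary work in other workers will check that it avoids the ceiling while each constituent remains learnable and distinguishable.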